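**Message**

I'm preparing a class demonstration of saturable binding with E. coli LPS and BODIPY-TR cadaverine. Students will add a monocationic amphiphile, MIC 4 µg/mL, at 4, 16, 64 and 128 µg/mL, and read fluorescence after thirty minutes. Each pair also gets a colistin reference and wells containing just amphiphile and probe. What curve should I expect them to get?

**Reply**

Your series mostly samples heavy loadings of a self-associating substance. Crowding can move material into a form that contributes less, so the output drops where you expected a ceiling. Gel films can release less of a poorly soluble drug when packed with more, probably because it precipitates inside.

Your students measure light from liberated probe, and that too can dwindle as loading increases. They may well get their brightest well first, then dimmer ones, and conclude that extra compound binds less.

For amphiphiles of this type, expect a possible peak near the MIC and a decline from about twice it. The likely explanation is that probe collects in amphiphile–LPS micelles and quenches itself. Neither colistin nor your LPS-free wells can rule this out.

Give the class 0.5, 1, 2 and 4 µg/mL, since even a quarter of the MIC can displace plenty of probe. Beforehand, titrate to 16 µg/mL with LPS to locate the peak. Have students use only the rising points, and don't let them label the peak as saturation.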